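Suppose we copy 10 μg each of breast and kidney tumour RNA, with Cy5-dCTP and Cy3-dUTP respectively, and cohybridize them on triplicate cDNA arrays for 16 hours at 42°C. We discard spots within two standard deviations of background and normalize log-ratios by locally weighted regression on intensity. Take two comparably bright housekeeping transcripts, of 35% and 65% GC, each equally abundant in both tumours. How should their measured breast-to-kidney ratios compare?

The dyes are attached to different nucleotides, so we label breast cDNA at C positions and kidney cDNA at T positions. Each transcript's ratio therefore depends on its base composition.

Assuming roughly balanced strands, the 35% GC cDNA contains about 17.5% C and 32.5% T, giving a C-to-T ratio of 0.54. At 65% GC, the ratio is about 1.9. If signal follows the number of labelling sites, we get roughly a 3.4-fold difference between the two measured ratios, although quenching and uneven incorporation could alter its size.

Regression on intensity cannot remove this, because equally bright spots receive essentially the same correction. Triplicates will reproduce the bias, and both spots will pass our background filter.

We should therefore expect the GC-rich transcript to look relatively higher in breast and the GC-poor one relatively higher in kidney, despite their equal expression. To avoid this, we should use the same labelled nucleotide for both samples, such as dCTP with either dye, and include a dye swap for the remaining bias.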